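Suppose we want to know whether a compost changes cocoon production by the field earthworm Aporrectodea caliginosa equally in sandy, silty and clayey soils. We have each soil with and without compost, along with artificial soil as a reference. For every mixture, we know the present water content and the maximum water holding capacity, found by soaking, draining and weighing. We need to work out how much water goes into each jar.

Begin with a single pore. A wettable pore of radius r stays full until suction exceeds h = 2γ/r, where γ is surface tension. Narrower pores therefore hold water harder, and a worm's water balance depends on that suction, expressed as pF = log10(h in hPa).

Holding capacity totals the water in pores without describing their sizes. Equal fractions of it thus give unequal suctions. Artificial soil is adequately moist at 40–60%, whereas a fine soil at 60% can be near −1,600 hPa, where cocoon production may cease. We must fix suction and solve for water content.

This requires each mixture's retention curve. Pack triplicates as in the jars, measure dry bulk density ρb, and saturate them. With a suction table and pressure plate, obtain equilibrium volumetric contents θ at several points from pF 0 to at least 2.5.

As pores empty, θ falls from its saturated value θs toward a residual θr. Describe this by a least-squares fit of θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n), with shape parameters α and n. Aggregated soils may need a weighted sum of two curves.

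Take the artificial soil's suction at 55% of capacity, roughly pF 1.6 (−40 hPa), and evaluate every curve there. A unit volume contains water mass θρw, where ρw is water density, and soil mass ρb. Hence the gravimetric target is w = θρw/ρb, and the addition is dry mass × (w − present gravimetric content). Natural soils may land at 65–80% of capacity, which should be accepted and recorded.

Since wet stirring compacts pores, blend in compost first and water each jar afterward. Check worm-free jars after two days, ideally with a tensiometer too, and hold water content within 10% of w.

The target itself is empirical, resting on Eisenia fetida in few soils, so check cocoon production across your compost-free controls.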